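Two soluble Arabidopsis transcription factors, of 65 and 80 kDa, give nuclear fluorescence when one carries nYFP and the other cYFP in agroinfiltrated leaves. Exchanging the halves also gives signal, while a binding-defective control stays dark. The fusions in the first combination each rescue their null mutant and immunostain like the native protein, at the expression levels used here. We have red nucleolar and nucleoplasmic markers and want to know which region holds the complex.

Fluorescence arises wherever the tagged proteins meet, so it misleads when a fragment obstructs targeting, a particular risk for tiny membrane proteins. Such cases need both pairings imaged against all markers. Here, the first pair of fusions already localizes and functions normally at this dose, so it can stand in for the native proteins. Use that pairing with each of the two markers, keep the negative and single-fluorophore controls, and image live at three days. Quantify overlap in three experiments and report the region that matches.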